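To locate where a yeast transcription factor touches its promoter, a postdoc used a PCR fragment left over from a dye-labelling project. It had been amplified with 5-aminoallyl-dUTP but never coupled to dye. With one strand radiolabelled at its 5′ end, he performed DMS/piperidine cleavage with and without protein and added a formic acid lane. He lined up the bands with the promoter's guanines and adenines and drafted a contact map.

Aminoallyl-dU can produce a cleavage band after either DMS or formic acid treatment and piperidine, so substituted thymine positions cannot be presumed blank. Matching bands to purines alone could place the protein on the wrong guanines. He should rebuild the map with A, G and aminoallyl-dU in the ladder and G and aminoallyl-dU in the DMS lanes, inferring contacts only from guanines. The supporting evidence is slight and comes from aptamer DNA, so he should verify the pattern in his duplex against a fragment amplified with ordinary dTTP.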